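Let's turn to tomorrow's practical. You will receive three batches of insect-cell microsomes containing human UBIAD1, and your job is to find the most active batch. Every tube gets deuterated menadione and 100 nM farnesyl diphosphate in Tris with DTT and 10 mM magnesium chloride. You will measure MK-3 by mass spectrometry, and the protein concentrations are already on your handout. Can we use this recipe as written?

Yes, we can. You would worry about that magnesium if you were making MK-4 from geranylgeranyl diphosphate, because these microsomes run that reaction best with none added. You would also worry if you were ranking donors. But look at your tubes. They all contain the farnesyl donor, whose reaction magnesium stimulates up to 30 millimolar.

So keep the buffer, subtract the mock-microsome background, divide MK-3 by time and protein, and rank your batches. Metal responses aren't identical across laboratories, so include an unsupplemented tube to confirm the benefit in your hands.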